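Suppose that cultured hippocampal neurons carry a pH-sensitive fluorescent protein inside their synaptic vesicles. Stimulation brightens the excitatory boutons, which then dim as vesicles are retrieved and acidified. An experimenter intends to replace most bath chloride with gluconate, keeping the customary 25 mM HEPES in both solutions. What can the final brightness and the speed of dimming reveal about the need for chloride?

Begin with the signal. Subtract resting fluorescence, set the end of stimulation to 1, and approximate recovery as

F(t) = P + (1 − P) exp(−t/τ).

If all vesicles are retrieved and regain resting pH, P is zero. Slower recovery raises τ, whereas incomplete recovery raises P.

Each retrieved vesicle encloses a sample of bath, including its buffer and substitute anion. P can therefore depend on these as well as on chloride. Matching HEPES would cancel the buffer's influence only if that influence were equal in both baths, and it is not. In normal chloride, 25 mM HEPES permits full recovery. In gluconate it leaves a plateau, which disappears at 5 mM.

An effect of chloride loss itself must survive both a reduction in buffer and a change of substitute. The design follows from this requirement.

First, cross chloride and gluconate with 5 and 25 mM HEPES, and add methanesulfonate at 25 mM. Exchange all 119 mM NaCl for the relevant sodium salt, leaving 10.5 mM chloride at pH 7.3. Iodide is unsuitable because it does not alter reacidification.

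Second, introduce each bath shortly before recording and fit P for glutamatergic boutons alone. GABAergic boutons recover normally and would pull the average towards zero.

Third, remove the contribution of retrieval to τ. Rapidly apply pH 5.25 saline, with 45 mM MES replacing HEPES, as stimulation ends. Only internalised reporter stays bright, so its decay, controlled with an unstimulated quench, measures acidification. The normal time constant is about 5 seconds.

Finally, compare each substitution with its buffer-matched control. A positive P under every substitution would call for checks of retrieval and free calcium. Ordinarily, P returns to zero in both low-buffer gluconate and methanesulfonate, while acidification stays slow in both. Assign the change in speed to chloride, and reject the plateau as evidence of a chloride requirement.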